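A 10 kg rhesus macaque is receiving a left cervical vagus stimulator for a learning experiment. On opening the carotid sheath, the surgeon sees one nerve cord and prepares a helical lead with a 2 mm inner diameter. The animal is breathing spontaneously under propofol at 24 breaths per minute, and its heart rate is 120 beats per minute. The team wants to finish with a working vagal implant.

Question 1: Should the surgeon wrap the cord as it is?

No. The rhesus sympathetic trunk usually runs beside the vagus and sometimes merges with it. Preserving the epineurium, as in human surgery, can enclose both nerves and turn slight cardiac slowing into acceleration.

Bluntly free about 3 cm of vagus using vessel loops. Find the trunk under magnification and follow it throughout, since it may join partway. Suspect fusion if none is visible. Dissect a distinct trunk away. For a merged one, delicately open the shared adventitia or epineurium and separate the nerves, protecting the fascicles. Seat both contacts, then the anchor, and confirm that every coil excludes the trunk.

Question 2: How should placement be tested before closure?

Expect an impedance of about 2.4 ± 1 kΩ at 1 kHz, though this cannot identify the enclosed nerves. Apply biphasic pulses at 30 Hz and 100 µs per phase for 30 seconds, with at least 30 seconds of rest before and after. Brief trains can miss the slowing, which begins around 15 seconds in.

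Raise the current from 0.2 mA, repeating trains, and calculate 100 × (rate − baseline) / baseline. Seek a reproducible respiratory fall exceeding 20%, here to below 19.2 breaths per minute. Expect breathing to roughly halve around 0.8–1.2 mA. Heart rate should dip only a few percent, so never add current to force bradycardia. If it rises, search for enclosed sympathetic tissue, reseat, and test again.

Question 3: What follow-up is needed, and what remains uncertain?

From about two weeks, give the awake animal 10-second trains with nasal capnography, stopping at any discomfort. Reduced expired carbon dioxide, at roughly 0.5–1 mA, is more dependable than breathing rate.

The evidence is limited, particularly for cardiac reversal, so confirm responses in each animal. Sympathetic fibers may still travel inside the vagus, and these expectations may not transfer to the right side, other anesthetics, or other species.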